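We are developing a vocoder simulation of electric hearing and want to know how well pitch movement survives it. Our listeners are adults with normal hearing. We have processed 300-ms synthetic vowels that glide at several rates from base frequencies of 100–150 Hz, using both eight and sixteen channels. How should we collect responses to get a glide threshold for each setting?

The usual approach is to play one vowel and ask "up or down?", but adults lean heavily on whether it sounded high or low. Roving the base leaves that bias in place, and fast falls reaching above the roved range attract "up" responses. Because the bias changes with the stimulus, fitting a constant bias term cannot remove it.

Have listeners find the odd vowel instead. For each trial, synthesize both directions between the same endpoints, base and base × 2^(rate × duration), using octaves/s and seconds, then vocode them. Present one at random as the standard, followed by a match and the opposite glide in shuffled order. Leave 300-ms gaps and vary levels by just ±3 dB.

For each channel setting, fit rising and falling targets with separate Weibull curves over log rate, allowing lapses. Take threshold where the inverse-normal transforms of the two accuracies sum to d′ = 0.77.

Don't assume that rates suited to other stimuli will transfer. Pilot the range, and confirm that accuracy for falls holds up at the fastest rates. Your result will measure discrimination, without proving that listeners hear direction.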